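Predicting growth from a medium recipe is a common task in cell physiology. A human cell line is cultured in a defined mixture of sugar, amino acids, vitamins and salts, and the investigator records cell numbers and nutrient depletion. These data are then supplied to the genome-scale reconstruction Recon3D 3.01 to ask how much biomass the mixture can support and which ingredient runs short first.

The customary setup closes sinks and demands and admits only medium components, but here it always predicts zero growth. The network has no route from real fatty acids to Rtotal, Rtotal2 and Rtotal3, the generic acyl groups in its phospholipids. Default settings conceal this by supplying triglyceride through a sink. Leave that sink shut and add a reversible cytosolic reaction converting one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Then make Rtotal-CoA interconvertible with both other forms. Equal shares are an assumption, and every donor must be producible, which excludes linoleate.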